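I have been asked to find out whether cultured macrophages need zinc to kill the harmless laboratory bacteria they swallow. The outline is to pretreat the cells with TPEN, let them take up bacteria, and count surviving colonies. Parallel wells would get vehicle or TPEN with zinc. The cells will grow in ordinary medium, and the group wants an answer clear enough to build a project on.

If zinc restores killing, what will I know? In aerated, zinc-free buffer, TPEN pulls Cu(I) off even the strong ligand bathocuproine disulfonate, because oxygen traps the metal as Cu(II)-TPEN. Preloading with zinc blocks that over minutes, and my bet is that zinc is just slow to leave. So rescue would fit removal of either metal.

TPEN also lowers copper and manganese in copper-loaded fibroblasts, though I can imagine those cells simply handing over surplus Cu(I) directly. Mine get no extra copper, and a cytosol-like trace of free zinc sharply slows capture in buffer, so copper loss here is a suspicion I need to check. The extra wells are cheap.

My first try will have four groups: vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). I will start at 10 µM for five hours. In copper-loaded fibroblasts, that much PSP-2 roughly halves copper and spares zinc, iron and manganese. Zinc-loaded TPEN can stay, to tell me whether the effect needs unoccupied chelator.

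I will read macrophage viability in every group, since dying cells would kill poorly and I wouldn't bet on loaded PSP-2 being inert. Parallel cell pellets will go for inductively coupled plasma mass spectrometry of copper, manganese and zinc. That gives total metal rather than the mobile pool, but I need to see copper fall before believing a negative PSP-2 result.

If free PSP-2 impairs killing as TPEN does, and the loaded form is inactive and nontoxic, I will pursue copper, leaving room for a zinc contribution. If copper falls and killing holds, I will check manganese and seek independent evidence by manipulating a zinc transporter. Until then, I will write up any zinc-reversible effect as probably metal-dependent.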